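Dear student,

A rule remembers the cases it was built on. Apply it to something different, and it reports more resemblance than there is.

Mice tested alone often bury about half the marbles in a cage, and anxiety drugs are screened by how far they reduce this. Nursing mothers with their pups bury almost none. Borrow the ordinary baseline, and you plan to detect a fall for which there is no room.

Similarly, software trained to trace vessels in eye and chick membrane photographs can draw one thick vessel in fluorescent skin images as a mesh of little ones, possibly because its width and texture are unfamiliar. Branch counts soar. In both cases, the old subject shapes the answer for the new.

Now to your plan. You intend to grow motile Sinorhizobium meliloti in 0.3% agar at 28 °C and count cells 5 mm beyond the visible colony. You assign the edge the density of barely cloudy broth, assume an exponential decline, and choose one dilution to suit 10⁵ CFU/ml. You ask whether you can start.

Broth is your ordinary mouse and your training photographs, while soft agar is the unfamiliar subject. If cells are harder to see there, or swim ahead of the front, your prediction will be low and your only dilution uncountable.

For your species, that is a suspicion. But around Bradyrhizobium diazoefficiens, clear agar holds about 10⁷ CFU/ml at 4 mm out, some 100 times what your reasoning gives, and about 10⁸ between colonies. So run a pilot first. Sample at measured distances, working inward, and reach far enough out to find the detection limit. Disperse 100 µl of agar in 900 µl of diluent, and plate triplicate 20 µl drops at total dilutions of 10⁻² to 10⁻⁶. Use an uninoculated plate as the blank, and let those counts choose your final dilutions.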